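**Practical class notes**

Actin staining in fruit fly testes is meant to show whether bundled sperm are being separated. It reveals the travelling cones that do the work. But cones can move normally without enclosing each sperm in membrane, a failure that electron microscopy exposes. Evidence that a process is under way overstates how often it finishes.

**Exercise**

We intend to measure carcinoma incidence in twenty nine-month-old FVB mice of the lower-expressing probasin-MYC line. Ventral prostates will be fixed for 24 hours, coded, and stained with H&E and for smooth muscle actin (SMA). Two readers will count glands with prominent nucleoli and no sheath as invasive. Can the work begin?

**Solution**

This rule also treats progress as completion, and so will include unfinished cases. Sheath loss matches cone movement, and true invasion matches enclosure. Incidence will be inflated, especially as microinvasion is expected only at around twelve months.

Revise the plan first, because cribriform (lumen-bridging) lesions often lose nearly all SMA while still confined and bearing basal cells. Stain adjacent sections for keratin 5 or p63. Unequivocal carcinoma must infiltrate and lack basal cells entirely, with absence confirmed on another level. Drop the nucleolar requirement too, since microinvasion emerges from cribriform lesions with less atypia than intraepithelial neoplasia. Tally those buds separately, noting whether basal cells remain.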